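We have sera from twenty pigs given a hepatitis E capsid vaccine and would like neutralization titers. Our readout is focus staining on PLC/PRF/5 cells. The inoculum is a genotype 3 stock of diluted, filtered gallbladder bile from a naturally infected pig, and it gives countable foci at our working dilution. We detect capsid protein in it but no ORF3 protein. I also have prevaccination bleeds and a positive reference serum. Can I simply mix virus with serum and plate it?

Yes, the ordinary assay suits this stock. Direct mixing fails when a host membrane covers the capsid, as it does in blood and culture supernatant. That includes ORF3-null virus released by PLC/PRF/5 cells, so a missing ORF3 band would not settle the matter. Such culture stocks need deoxycholate treatment and ultrafiltration before anti-capsid antibodies can act.

Your virus, however, comes from bile, where natural detergents have already removed the membrane. The PLC/PRF/5 cells serve only as the readout, and the antibodies meet the virus before it enters them. Further stripping would add handling and a risk of toxicity without exposing anything new. Proceed as follows.

1. Titrate a freshly thawed aliquot in focus-forming units, and check that the monolayer stays healthy at the working dilution.
2. Heat-inactivate the sera for 30 minutes at 56°C and make fourfold dilutions in replicate wells.
3. Include the prevaccination bleeds, the reference serum, virus without serum, and uninfected cells.
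4. Add a constant, countable dose of virus to each dilution. About 100 focus-forming units and 1 hour at 37°C are reasonable conditions to pilot.
5. Transfer the mixtures to the cells, then incubate, fix and stain on your established schedule.
6. Calculate percent neutralization as 100 × (1 − mean foci with serum ÷ mean foci without serum).
7. Interpolate the 50% point and report its reciprocal dilution, stating whether that dilution includes the added virus volume. Extend the series for any serum still above 50% in the last well.

Accept a plate when the reference serum gives a graded response and the negative controls show little inhibition. The resulting titers describe activity against naked virus, so they do not establish protection against the enveloped form in blood. Revisit the preparation if you ever replace the bile with a culture harvest.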